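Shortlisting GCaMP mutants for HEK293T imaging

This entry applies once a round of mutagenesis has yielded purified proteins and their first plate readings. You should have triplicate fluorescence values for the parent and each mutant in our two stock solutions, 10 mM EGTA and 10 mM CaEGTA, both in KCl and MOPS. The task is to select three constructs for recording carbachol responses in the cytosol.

1. Reject nothing over a modest difference on the first plate. Our stocks lack magnesium, which in cells can lift calcium-free fluorescence severalfold while sparing the maximum. Single mutations change this sensitivity, so normalizing to the parent cannot correct it.

2. Repeat both readings with and without 1 mM free Mg²⁺. Match protein concentration and cytosolic pH, and calculate chelation, because the free ion is what counts.

3. Rank by R, the saturated signal divided by the calcium-free signal, in magnesium. Recheck at 0.5 and 2 mM, since evidence across concentrations is thin.

4. Fit Kd and Hill coefficient n in magnesium, because competition can weaken calcium binding. To allow for resting calcium c, calculate θ = cⁿ/(Kdⁿ + cⁿ), then maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.

5. Record saturated brightness, because a high ratio does not guarantee enough light.

6. Image the best three beside the parent with carbachol and ionomycin, since cellular gains may be smaller. Watch for plateaus, which can indicate saturation.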